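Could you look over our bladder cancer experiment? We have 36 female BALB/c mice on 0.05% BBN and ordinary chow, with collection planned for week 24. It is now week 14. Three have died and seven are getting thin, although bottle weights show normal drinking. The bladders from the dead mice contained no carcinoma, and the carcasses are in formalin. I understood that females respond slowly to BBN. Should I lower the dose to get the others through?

BALB/c females on this regimen mainly develop urothelial carcinoma of the renal pelvis or ureter: roughly 85–90% of evaluable animals by weeks 17–20, against under 20% with bladder cancer. Invasive upper tract disease is therefore your likeliest killer, and bladder slides cannot show it.

Before changing the dose, section both kidneys and entire ureters from those carcasses. Expect further losses, apply your humane endpoints, and finish near week 17. Keep the same chow, as diet can shift the site. The evidence is thin, so investigate other causes if you find no invasion.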